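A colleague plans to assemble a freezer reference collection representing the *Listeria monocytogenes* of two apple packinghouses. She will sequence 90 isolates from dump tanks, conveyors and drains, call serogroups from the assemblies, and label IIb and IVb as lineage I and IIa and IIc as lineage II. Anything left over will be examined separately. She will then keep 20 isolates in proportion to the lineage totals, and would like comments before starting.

Proportional selection suits the purpose, but the labeling step needs changing. Examining only the leftovers assumes that every lineage III isolate will fall outside the familiar serogroups. Some do not. ST1512 is lineage III, carries ORF2819 and types as IIb, so it would pass into her lineage I group without a second look.

Her rule will serve for the IIa isolates and for most IIb clones. If either packinghouse harbors a strain like ST1512, however, lineage III will be undercounted, and one of its members could be stored as a lineage I representative. Anyone who later borrowed that tube would inherit the error. Lineage III deserves the attention, since it can account for around two in five isolates at an apple facility.

The correction needs no further sequencing. She should obtain core-genome allele profiles for all 90 assemblies, add references from the four lineages, and construct a neighbor-joining tree from the pairwise differences. The plan should proceed with the 20 places allotted by branch and the serogroup kept as a separate catalog field.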